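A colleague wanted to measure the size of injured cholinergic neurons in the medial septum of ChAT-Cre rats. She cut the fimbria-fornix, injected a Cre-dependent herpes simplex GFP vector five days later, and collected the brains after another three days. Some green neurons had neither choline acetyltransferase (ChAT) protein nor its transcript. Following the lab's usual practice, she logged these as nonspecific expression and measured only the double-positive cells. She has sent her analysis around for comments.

The excluded neurons may be the ones most affected by the injury. Recombination needs only enough Cre protein, which can be present after the driver gene's transcript and protein become undetectable. Requiring ChAT could therefore restrict the measurements to the healthiest cells.

The missing check is a Cre stain in injured and sham rats on day five, when the virus went in. She should combine it with ChAT antibody on one series of sections and a ChAT probe on another. For each rat, she should calculate the number of Cre-positive cells lacking ChAT divided by the total number of Cre-positive cells. Shams give the driver's background mismatch. A larger fraction after injury, with a steady Cre total, indicates that silenced neurons were within the vector's reach. This behavior is known from small groups of newborn mice and needs confirming in adult rats.

She should test leak directly by injecting Cre-negative animals, and assess death with apoptosis staining and neuron counts. If those checks pass, she should measure every green neuron and report sizes by ChAT status.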